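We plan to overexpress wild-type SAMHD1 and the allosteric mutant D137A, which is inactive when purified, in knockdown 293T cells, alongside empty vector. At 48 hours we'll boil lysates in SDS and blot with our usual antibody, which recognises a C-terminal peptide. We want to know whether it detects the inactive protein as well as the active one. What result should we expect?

Leftover endogenous protein might seem a concern, but your vector lane will show its contribution. The word that catches my eye is "inactive", applied to something made in bulk, because a large amount of a feeble enzyme can accomplish plenty. Overexpressed D137A can lower dNTPs part of the way to wild-type levels. Experience varies between labs, so anyone measuring pools should check it and use a catalytic mutant such as D207N as the null.

That only matters when the conclusion depends on hydrolysis being absent. Yours depends on an antibody binding denatured protein, at a peptide far from residue 137 and identical in both constructs. Whatever the mutant does to dNTPs before lysis, that peptide stays the same.

Run the blot as planned. Expect both constructs to give a strong band at roughly 72 kDa, with little in the vector lane.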